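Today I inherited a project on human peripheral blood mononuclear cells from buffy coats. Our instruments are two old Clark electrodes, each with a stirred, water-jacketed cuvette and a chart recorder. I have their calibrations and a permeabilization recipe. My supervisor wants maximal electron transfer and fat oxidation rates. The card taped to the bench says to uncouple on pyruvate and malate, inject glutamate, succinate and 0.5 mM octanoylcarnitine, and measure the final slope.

Taking the final slope as the maximum assumes that another fuel cannot hurt, yet this dose of octanoylcarnitine can slow uncoupled respiration in these cells. That will hold whichever electrode I use, and I could easily miss a slight bend on chart paper. I will give the cuvettes different jobs.

The first will never see octanoylcarnitine. It gets pyruvate, malate, ADP, glutamate and succinate, with uncoupler titrated to the steepest steady slope. That gives capacity, E. Any later substrate means titrating again.

The second starts coupled, with ADP and 0.1 mM malate. I will measure that slope, inject octanoylcarnitine and then cytochrome c, and take the total increase as fat oxidation. Giving it early appears to spare ADP-stimulated respiration, so I can supply the other substrates, read ADP-stimulated capacity, P, and uncouple. I will not label that rate maximal without checking it against the first cuvette.

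Separate electrodes also need a common reference. Both runs will reach an uncoupled state with succinate, glycerophosphate and rotenone, where a mismatch may mean too little uncoupler. A match cannot clear the NADH pathway, since I have blocked it. Antimycin comes last, and I will subtract its residual slope throughout. I expect (E − P)/E to be very roughly a tenth. An E well under P will send me looking for inhibition, drift or poor uncoupler dosing.

How big is the slowdown? Only example traces support it, so I need a pilot. I will inject octanoylcarnitine into one uncoupled suspension and vehicle into another, then compare 1 − (corrected slope after/corrected slope before), measured close to each injection. Slowing alone would not establish a fat oxidation defect.

If a preparation fills just one cuvette, I will prioritize E and read it without octanoylcarnitine. Adding it afterwards cannot recover fat oxidation capacity. Getting both from one run must wait until I have validated early addition in a few pairs.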